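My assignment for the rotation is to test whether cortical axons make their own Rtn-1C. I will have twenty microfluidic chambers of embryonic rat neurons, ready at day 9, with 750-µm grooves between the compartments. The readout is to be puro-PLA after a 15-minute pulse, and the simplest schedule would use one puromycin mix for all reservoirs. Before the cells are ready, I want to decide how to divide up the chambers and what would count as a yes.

One mix in all reservoirs will not get me a yes. With this protein, at this age and groove length, puromycin supplied solely to the cell bodies gives axonal puncta within the 15 minutes. That signal is weaker than direct labelling of axons, but it clears the emetine background. If I treated both sides, I could only report new Rtn-1C in axons, source undetermined.

It is tempting to picture tagged peptides travelling down the grooves, but that is unproven, and free puromycin could be reaching ribosomes in the axon. Fortunately, the design does not depend on the answer. Here the crossover is one-way, since treating axons leaves the cell bodies with virtually no Rtn-1C puncta.

I will make four groups of five chambers.

1. The main group gets 1.8 µM puromycin on the axonal side and none on the somatic side. I will fix as soon as the 15 minutes are up. I must image the cell bodies too, since their lack of label is part of the evidence.
2. The background group gets 40 nM emetine on the axons for 90 minutes, followed by that same pulse. This shows how many puncta remain when translation is inhibited.
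3. The specificity group gets Rtn-1C siRNA on the axons alone for 24 hours, so I have to start it on day 8. After the axonal pulse, it should show fewer puncta than the main group.
4. The sister group gets puromycin on the somatic side alone, and I will image both compartments. Together with the main group, it gives me crossover in each direction. I expect its axons to fall between groups 1 and 2.

My answer will be yes if group 1 axons exceed group 2 while group 1 cell bodies remain virtually unlabelled. I will mark the reservoir to be treated on every dish beforehand.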